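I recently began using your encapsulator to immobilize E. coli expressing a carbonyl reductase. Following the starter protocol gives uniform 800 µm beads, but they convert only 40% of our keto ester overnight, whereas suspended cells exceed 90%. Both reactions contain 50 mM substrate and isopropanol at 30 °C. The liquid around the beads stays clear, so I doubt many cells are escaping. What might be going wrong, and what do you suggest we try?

The likeliest cause is slow transport into the beads, provided both reactions really contain the same amount of cells. Check that first, since a starter recipe can deliver much less biomass than your usual suspension.

Run free cells, intact beads and gently crushed beads at equal biomass in the same buffer, sampling at one, two and four hours. If crushing restores the rate, diffusion is limiting. Fit a nozzle of about 200 µm to make beads near 400 µm, use more beads with fewer cells in each, and mix well enough to keep them suspended and the ester dispersed.

If crushed beads are also slow, the cells probably lost activity during preparation. Assuming you are using alginate, limit hardening to 15 to 30 minutes in buffered calcium chloride, rinse and use promptly. Try adding 0.2 to 0.5 mM NAD or NADP, whichever your enzyme uses, because cofactor can wash out even when cells stay trapped.

If the beads start well and then stall, check for a pH drop from ester hydrolysis, and count the bead volume when dosing isopropanol. Extract a whole sample, beads included, since retained product can distort the conversion.

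Should a gap remain, double the bead loading or feed the ester in two 25 mM portions over a longer run.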